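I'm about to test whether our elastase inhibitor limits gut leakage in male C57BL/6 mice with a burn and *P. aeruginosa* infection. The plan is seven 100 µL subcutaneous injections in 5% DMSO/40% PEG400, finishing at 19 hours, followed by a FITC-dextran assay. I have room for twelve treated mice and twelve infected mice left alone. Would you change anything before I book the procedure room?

Yes, give your controls the same seven 100 µL injections of drug-free vehicle, at the same site and times. Expect those injections alone to cut gut leakage by about half, and to lower gut inflammation and spleen counts too. Against mice left alone, even an inactive inhibitor would look protective. Whether the solvents or the fluid do this is unresolved, so don't swap vehicles without first piloting yours against equal-volume saline and no injections. Recheck your group sizes for a smaller difference, and make inhibitor versus vehicle your test.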